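A yeast biologist would naturally take the standard laboratory strain's heme sensor reading as normal. From my reading, though, that strain has a damaged regulator, Hap1, which raises free heme. Healthy strains with working Hap1 therefore look depleted beside it. I note how easily one stock's quirk becomes the ruler for everything else.

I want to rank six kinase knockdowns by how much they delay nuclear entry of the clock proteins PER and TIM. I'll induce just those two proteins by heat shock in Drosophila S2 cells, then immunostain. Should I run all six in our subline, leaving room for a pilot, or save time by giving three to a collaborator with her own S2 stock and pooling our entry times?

Pooling would treat two separately kept stocks as equivalent for a job that neither was chosen for. Whatever either has lost over the years would be credited to my treatments.

My counterpart to Hap1 is importin α1, which binds TIM while TIM carries PER into the nucleus. Its supply seems to differ among S2 sublines. If her cells have little, her three knockdowns could look like the strongest delays. If ours have little, an already sluggish control could obscure a real one. Unlike the yeast worker, I have no established genotype to look up, so I need a functional test.

I'll use one subline, and spend the pilot asking whether scarce importin α1 is making its entry slow and partial. That means an importin α1 immunoblot, plus wild-type PER and TIM co-transfected with either full-length importin α1 or empty vector. After 30 minutes at 37°C, I'll fix at 0, 1, 2, 3, 4, 6 and 8 hours. If importin advances the onset or raises the plateau, I'll run every knockdown with a fixed amount of it, alongside matched wells without.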